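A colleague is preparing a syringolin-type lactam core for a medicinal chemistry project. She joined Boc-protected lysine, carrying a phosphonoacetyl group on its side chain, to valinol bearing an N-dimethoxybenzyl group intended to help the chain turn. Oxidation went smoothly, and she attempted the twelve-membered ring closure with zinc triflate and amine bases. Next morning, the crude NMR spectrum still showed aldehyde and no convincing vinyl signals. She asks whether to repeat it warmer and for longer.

I would rebuild the precursor before changing the conditions. Her dimethoxybenzyl group is on the nitrogen attached to the aldehyde's α-carbon. A bulky substituent there can shut down cyclization, most likely because shielding of the carbonyl outweighs any useful turn. Surviving aldehyde fits that picture. Heating leaves the obstruction in place and risks epimerizing the aldehyde.

The same group becomes helpful on the lysine ε-nitrogen, where closure yields of around four-fifths are a reasonable expectation. Simply omitting it would probably cost her half or more of the material. As a lesser change, she should exchange Boc for Cbz, which generally permits better closure.

The order of assembly sets the position. She should begin with reductive amination of Nα-Cbz-lysine, using 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid in methanol, overnight at 40 °C. Only after collecting that solid should she introduce the phosphonate, with diethylphosphonoacetyl imidazolide (2 equivalents) and sodium carbonate in aqueous dioxane. Plain valinol then goes on with PyAOP and DIPEA, without hydroxyl protection.

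Ninety minutes with Dess–Martin periodinane (1.2 equivalents) in dichloromethane, followed by thiosulfate and bicarbonate washes, supplies the aldehyde. This goes unpurified, over two hours, into THF containing zinc triflate (2.2 equivalents), TMEDA (1.2 equivalents) and triethylamine (4 equivalents). The mixture should finish at about 5 mM and stir at room temperature until morning.

She can recognize the desired ring by a vinyl coupling of about 15 Hz together with the monomer's mass. Four hours in 9:1 TFA/thioanisole at 50 °C then removes both protecting groups, avoiding the persistent N-benzyl contaminant associated with aqueous TFA and triisopropylsilane.

Crowding is a likely explanation that has not been proved, and little is known about how it varies with side chain. Running her leftover precursor beside the new one would show whether the redesign solves her problem.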